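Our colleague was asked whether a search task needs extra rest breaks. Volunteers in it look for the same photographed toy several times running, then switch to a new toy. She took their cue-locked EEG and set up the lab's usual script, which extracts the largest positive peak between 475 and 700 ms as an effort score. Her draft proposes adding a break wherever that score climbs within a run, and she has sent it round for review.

This rule could schedule breaks just as the task gets easier. Photographs can evoke a frontocentral negative slow wave, and its decline with repetition resembles a growing late positive component. Before recommending anything, pool repetitions and examine mastoid-referenced Fz, Cz and Pz traces with a 475–700 ms map. If a sustained frontocentral negativity appears, replace peaks with signed Cz means and treat a climb as a smaller component. Quantify the N2 (200–250 ms) and N400 (350–450 ms) separately. The link to effort is unproven, so see whether performance actually deteriorates.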